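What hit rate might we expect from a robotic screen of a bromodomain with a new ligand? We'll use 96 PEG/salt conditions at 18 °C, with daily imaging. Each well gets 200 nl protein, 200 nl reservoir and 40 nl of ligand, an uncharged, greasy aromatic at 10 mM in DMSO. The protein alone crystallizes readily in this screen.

Your forecast depends on a component staying dissolved after its solvent has been largely replaced. Substances with little affinity for water often don't, however clear they look in the source tube. This ligand will meet salt at roughly 0.9 mM in every well, so I suspect you'll get fewer hits than with protein alone, and may wrongly write off the whole screen.

In kinase co-crystallization, an inhibitor added in DMSO can precipitate enough to suppress crystals that a different stock solvent allows. To see whether your ligand is at risk, first dispense one row without protein. If it turns cloudy, make a 10 mM stock from solid in 25% Cremophor EL, 24.5% ethanol, 40% PEG 400 and 5 mM Tris-HCl pH 8.0. The recipe calls for 0.2 µl per 2 µl, which matches your ratio. It is viscous, and unproven for your protein, so check that the robot delivers it, then compare both stocks with ligand-free and protein-free controls before screening.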